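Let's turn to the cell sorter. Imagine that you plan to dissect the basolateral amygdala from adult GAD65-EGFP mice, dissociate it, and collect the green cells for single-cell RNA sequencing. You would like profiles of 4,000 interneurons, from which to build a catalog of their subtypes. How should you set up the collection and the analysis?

The sorter selects for fluorescence, and fluorescence may not mean an interneuron here. In basolateral amygdala slices from AAV-injected VIP-IRES-cre::GAD65-EGFP mice, many green cells are principal neurons: about a third by CaMKII staining and a quarter by patching. The share in uncrossed, uninjected mice or after dissociation is unsettled, so begin by checking your own tissue.

Co-stain sections from about three animals for CaMKII and GABA. Where neighboring principal neurons stain well, score about 100 green cells per animal, and let p be the fraction positive for CaMKII and negative for GABA. If it is large, first try collecting at least N/(1 − p) cells for N interneurons. Were p a third, you would aim for 6,000 usable profiles to get 4,000.

Next, identify cells by their transcripts, using Gad1 and Slc32a1 for inhibitory cells and Slc17a7 for excitatory ones. Don't write off an excitatory cluster as sorting carryover, because those cells may really be green. Report it separately, and build your catalog from cells whose expression identifies them as interneurons.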